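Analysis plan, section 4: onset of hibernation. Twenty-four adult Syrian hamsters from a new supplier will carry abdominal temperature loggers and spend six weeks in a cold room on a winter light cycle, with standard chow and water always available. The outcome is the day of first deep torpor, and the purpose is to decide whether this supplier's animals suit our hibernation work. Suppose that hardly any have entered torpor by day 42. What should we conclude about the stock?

Onset times in Syrian hamsters depend on the induction schedule, and cold and short days alone take about three months. An almost empty record at day 42 is therefore expected even from good hibernators, and we will not reject the supplier on that basis.

Three weeks of cold and short days followed by stepped food restriction brings almost all animals, of either sex, into hibernation about a month after they enter the cold. Food shortage is the likely trigger, although stock, weight and housing may contribute to the difference. Because that timing is known for one outbred stock, we will test it in ours. Underfeeding does not interfere with our question, so the plan is amended as follows.

1. Before starting, we will agree when to warm and refeed an animal, since failed arousal can kill.
2. All animals will spend three weeks at 5 °C with 8 hours of light daily, and will remain in those conditions afterwards.
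3. We will then select those weighing about 115–135 g. Animals above 140 g often fail to hibernate normally.
4. These will be matched by weight and randomly assigned to free feeding or to 10 g on the first day, 5 g on the second and 3 g daily thereafter. Both groups will eat the same chow.
5. Core temperature will be logged every 90 minutes for four weeks from the first ration.
6. First entry and repeated torpor with spontaneous rewarming will be scored as separate outcomes, because an animal can enter and then stop cycling.

Earlier onset in the restricted group, expected around day ten of rationing, will confirm food shortage as the trigger. Equally early onset in both groups will point to our animals or housing. No onset will mean that the schedule has not transferred. We will adopt the stock and schedule together if the animals enter early and keep rewarming.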